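A biochemist reading a protein blot naturally assumes that a fainter band means less protein. Yet one antibody against the lipid carrier ApoE responds weakly when the protein bears sialic acid sugars, which possibly cover its binding site. Trim them off with an enzyme and the same sample reads higher.

Something similar troubles a test for lipid anchors, which normally draw proteins into a detergent layer. Aggregated proteins partly stay in the water and seem anchorless, probably because the lipid is buried. Both tests depend on one feature being exposed, and can mistake hidden for missing.

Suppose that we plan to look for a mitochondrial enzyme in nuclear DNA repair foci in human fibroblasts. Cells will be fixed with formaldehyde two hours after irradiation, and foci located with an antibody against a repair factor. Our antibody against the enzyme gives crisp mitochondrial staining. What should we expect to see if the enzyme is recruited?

The antibody's binding site corresponds to the exposed feature, and the crowded, crosslinked focus to the sugars or the aggregate. We might see bright foci, but we might see nothing and wrongly dismiss recruitment. That is only a suspicion for this enzyme, although an antibody against another mitochondrial protein, p32, can stain well elsewhere and miss nuclear puncta entirely. Whether masking or poor penetration is responsible is unknown.

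The biochemists can strip or unfold their samples, but a microscopist must preserve the structure. Test the same antibody, then, on foci known to contain its target, because staining the repair factor proves only that antibodies can enter. Express a GFP-tagged enzyme that keeps its epitopes but lacks its mitochondrial targeting sequence, and process those cells identically. The antibody should recognise diffuse fusion and brighten wherever GFP concentrates in foci. If it misses green foci, or none form, report recruitment of the native enzyme as undetermined.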